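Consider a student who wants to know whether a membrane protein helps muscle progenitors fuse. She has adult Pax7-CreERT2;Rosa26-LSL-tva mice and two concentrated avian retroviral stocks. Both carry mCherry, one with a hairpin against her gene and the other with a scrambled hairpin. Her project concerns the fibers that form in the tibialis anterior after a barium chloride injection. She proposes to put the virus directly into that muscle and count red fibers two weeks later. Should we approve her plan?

Her vector, RCAS, prefers dividing cells, so first ask what state her cells need to be in.

If she were studying quiescence, injury would activate the cells and erase the state she wanted to test. She could still try RCAS, because tail-vein injections of concentrated virus on three consecutive days can label enough satellite cells in untouched muscle to score a knockdown. At three weeks, labeled control cells should be over 95% Pax7+ and under 5% MyoD+, so extra MyoD and fiber labeling reveal activation. Laboratories have had mixed results with that route, and you would need to check labeling in a pilot.

But remember the barium chloride. She is studying repair, and the injury that poses her question also supplies dividing cells. Local injection is right, and she should proceed as follows.

First, she gives tamoxifen to put the TVA receptor on satellite cells, and allows a washout.

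Second, she injures the muscle under her approved protocol.

Third, she injects targeting or scrambled virus into that muscle two to three days later, when progenitors are dividing vigorously. She also injects some mice lacking TVA to measure background.

Fourth, she examines a few muscles several days afterward to confirm infection, and checks knockdown in sorted mCherry+ cells.

Fifth, she harvests the rest at two weeks, fixes them immediately, and images mCherry and laminin with Pax7 or MyoD.

Finally, she counts red fibers and red single cells across whole cross-sections, divides the first count by the second for each mouse, and compares groups at the same time after injury. A lower ratio would fit impaired fusion, although she must also consider altered proliferation or differentiation. Her conclusions apply to the labeled cells.

Plenty of red fibers in her controls will simply mean that the muscle has regenerated. We can approve the plan.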